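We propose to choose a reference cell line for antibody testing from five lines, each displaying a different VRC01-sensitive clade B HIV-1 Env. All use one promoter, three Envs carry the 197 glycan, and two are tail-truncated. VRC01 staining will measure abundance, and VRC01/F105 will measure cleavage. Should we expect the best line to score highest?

Both measures rely on access to a single site, and a probe that is kept out undercounts its target. In damaged mouse eggs recovering without microtubules, a stain for DNA breaks fades while breaks persist, probably because disordered chromosomes exclude the labelling enzyme.

Your three glycosylated Envs may similarly exclude antibodies from the CD4 binding site, so the best line could fail twice over.

Please revise the assay, because well-expressed, cleaved Envs can stain marginally with VRC01 while remaining sensitive to it. Use 2G12 and PGT121 for abundance. Report PGT151 and F105 separately, each mock-subtracted and divided by the expression marker, and choose a well-expressing line with strong PGT151 and weak F105 binding.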